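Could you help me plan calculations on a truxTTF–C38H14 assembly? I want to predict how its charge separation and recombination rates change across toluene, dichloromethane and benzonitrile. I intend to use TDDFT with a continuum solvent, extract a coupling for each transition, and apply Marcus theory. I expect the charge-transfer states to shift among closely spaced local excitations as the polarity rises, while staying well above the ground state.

Closely spaced excited states mix, which probably explains why two-state fragment charge difference (FCD) can put a buckybowl complex's recombination couplings as much as a hundredfold above multistate values, despite the distant ground state. Separation is much less affected. What one group sees, another may not, so check in each solvent. Run two-state FCD, then multistate FCD on the ground state plus all low excitations, then add several states. Where they differ, treat multistate values as a provisional choice, build your solvent trend on them, and plot the alternatives beside it.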